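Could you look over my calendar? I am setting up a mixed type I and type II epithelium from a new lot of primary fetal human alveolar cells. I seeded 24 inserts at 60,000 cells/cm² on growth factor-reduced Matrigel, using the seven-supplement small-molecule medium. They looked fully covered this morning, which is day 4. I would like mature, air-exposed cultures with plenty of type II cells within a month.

Pencil in the airlift for day 14. Full coverage comes before most type II cells appear, and they accumulate better while submerged, so draining now would cost you part of that population.

Until then, replace the medium in both chambers every two to three days. Fix submerged spares today and on days 7, 14, and 21. For each, work out 100 × HTII-280+ cells / total nuclei, and record positive cells per area to confirm real growth. Lift when the percentage flattens, probably near 10%. Avoid counting by SP-B or pro-SP-C, which label almost everything at this stage.

After lifting, supply the same medium from underneath and use the cultures on days 21–28. Assess maturity by imaging junctions and measuring phosphatidylcholine, and confirm type I cells with HTI-56.

These dates have had little independent confirmation, and your lot may differ. Lift a few inserts today, leave a few permanently submerged, and harvest both alongside the main batch. You can then tell what air exposure contributed and what came with age.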